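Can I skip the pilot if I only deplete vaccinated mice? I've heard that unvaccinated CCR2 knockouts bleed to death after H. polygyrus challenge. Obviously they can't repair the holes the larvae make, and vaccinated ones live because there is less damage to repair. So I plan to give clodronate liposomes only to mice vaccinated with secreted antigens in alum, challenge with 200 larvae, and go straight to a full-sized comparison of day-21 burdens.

No. Vaccinated, challenged mice can die with haemorrhage on clodronate, and you could lose about two-thirds of them. The survival of vaccinated CCR2 knockouts doesn't transfer to depletion.

Your shortcut also treats failed repair as settled. It is one possible explanation for the knockout deaths, and uncontrolled inflammation is another. The clodronate deaths could reflect either phagocyte loss or drug toxicity.

Run a few depleted mice at your planned dose, vaccinated and adjuvant-only, with co-housed undepleted littermates and a depleted group that gets no larvae. Apply humane endpoints through day 14, checking most closely on days 6–10. If the uninfected animals sicken, look at the treatment. If undepleted mice do, look at the dose or colony. Bleeding only with depletion plus infection tells you those groups may not reach day 21.

In that case, try sampling everyone before illness starts, which measures establishment, or pilot a smaller challenge in all groups if you need expulsion. Report survival with the burdens, and scale up only the groups that come through.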